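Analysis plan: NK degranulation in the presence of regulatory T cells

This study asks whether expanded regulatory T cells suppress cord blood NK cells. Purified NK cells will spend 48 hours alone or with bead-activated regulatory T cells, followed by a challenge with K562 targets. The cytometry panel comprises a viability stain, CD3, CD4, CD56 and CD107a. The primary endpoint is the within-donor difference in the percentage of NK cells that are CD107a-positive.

NK cells will receive CFSE before any cells are combined. Live, dye-positive singlets will form the denominator in every arm, with CD56 as confirmation. We will not exclude on CD3 or CD4, because NK cells kept with activated T cells can display both. Exclusion would probably remove the cells that touched T cells, which are central to a question about suppression. Since marker acquisition is unconfirmed for this pairing, we will report for each donor the share of labelled cells outside a CD3−CD4− gate, together with the endpoint under both definitions.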